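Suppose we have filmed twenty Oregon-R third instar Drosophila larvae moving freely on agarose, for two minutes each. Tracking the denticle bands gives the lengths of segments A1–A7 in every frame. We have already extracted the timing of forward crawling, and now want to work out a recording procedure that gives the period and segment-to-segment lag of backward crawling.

Each wave shortens successive segments, producing oscillations with period 1/f and delay = phase in degrees/(360f). Estimating these needs at least three consecutive cycles. Spontaneous reversals rarely exceed two, so longer filming mostly adds fragments. The stimulus must therefore persist, which a poke cannot do.

Hence, tie one dental floss filament around the thorax, indenting without cutting, and leave it there. Bouts of 3–10 backward waves follow, with abdominal phases not detectably different from the isolated nervous system's. Evidence is limited, so pilot the tightness and label the crawling constriction-induced.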